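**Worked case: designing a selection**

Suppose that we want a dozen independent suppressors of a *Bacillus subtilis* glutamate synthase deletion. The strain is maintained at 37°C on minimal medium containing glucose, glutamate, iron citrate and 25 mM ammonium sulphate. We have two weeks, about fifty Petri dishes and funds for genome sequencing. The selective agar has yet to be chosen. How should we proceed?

Simply dropping the supplement would make an improvised function meet a standard set for a highly evolved one. When conditions are fitted to the best performer, lesser activity tends to sink into the background. Thus a yeast Chk1 kinase mutant with little phosphorylation can be scored as having none on an ordinary blot, although enrichment and a phospho-specific antibody reveal it.

Here the lesser activity is ammonium assimilation by aspartase, which normally works in the degradative direction, and the signal is a colony. At the maintenance concentration, newly arisen mutants probably grow too poorly to be seen. Both weeks could be spent on empty plates, with mutation rarity taking the blame.

The design should therefore vary substrate from the outset, reaching far above the standard level. For this selection, 25 mM ammonium sulphate is unproductive, whereas 134 mM gives suppressors readily, particularly with urea. Prepare glutamate-free glucose agar at both concentrations, each with and without 74 mM urea. Grow twelve separate cultures, wash them, and spread about 10⁷ cells from each on all four media, making 48 plates. Incubate at 37°C for at least eight days. Take one isolate per culture for sequencing, mixing early and late arrivals, and expect the widest choice on high ammonium with urea.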